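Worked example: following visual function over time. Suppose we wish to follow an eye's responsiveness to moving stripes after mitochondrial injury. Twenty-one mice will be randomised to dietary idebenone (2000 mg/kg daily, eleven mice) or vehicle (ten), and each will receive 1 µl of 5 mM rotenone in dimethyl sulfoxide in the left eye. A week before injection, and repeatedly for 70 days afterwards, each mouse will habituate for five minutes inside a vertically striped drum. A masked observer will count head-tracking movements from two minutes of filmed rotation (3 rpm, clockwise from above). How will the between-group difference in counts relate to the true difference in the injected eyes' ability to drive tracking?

We are counting movements of a head that carries two eyes, so let's ask which eye drives them. Dietary idebenone reaches the uninjected right eye too, and a change there might look like recovery on the left. In mice, though, tracking is driven overwhelmingly by motion from temporal to nasal across each eye's field. If we draw the mouse from above, facing twelve o'clock, clockwise stripes pass from nine towards twelve on its left, which is temporal to nasal. On its right they pass from twelve towards three, the ineffective direction. This holds whichever way the mouse faces, so we are testing the injected eye.

Now suppose idebenone did nothing for that eye. We would expect clockwise counts to fall similarly in both groups, however well the right eyes saw. To mimic rescue, the drug would have to make a healthy eye drive substantial tracking in its nonpreferred direction, and a modest change in sensitivity would not do that.

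Could the count itself hide a difference? Our drum moves at 18 degrees per second, which mice can follow. Only so many movements fit into two minutes, so counts may level off near normal vision, but that would not conceal the difference between an impaired eye and a substantially rescued one. The pre-injection counts show us where normal lies.

We should therefore expect the between-group difference to reflect the true difference in the injected eyes' ability to drive tracking of this stimulus, without material inflation or masking by the right eyes. Higher counts with idebenone would indicate preserved or recovered left-eye responsiveness.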